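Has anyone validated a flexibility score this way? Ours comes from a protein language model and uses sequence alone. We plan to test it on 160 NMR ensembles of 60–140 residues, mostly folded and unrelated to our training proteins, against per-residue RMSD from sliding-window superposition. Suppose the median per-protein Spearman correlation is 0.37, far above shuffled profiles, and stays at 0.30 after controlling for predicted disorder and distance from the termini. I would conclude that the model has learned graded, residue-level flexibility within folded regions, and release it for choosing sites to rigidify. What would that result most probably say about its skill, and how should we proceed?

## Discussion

A median correlation of 0.37 across 160 proteins is very unlikely to be chance, and unrelated test proteins make memorization a small concern. Its survival at 0.30 argues that floppy tails and disorder are not the whole explanation. Shuffling, however, destroys all local structure in a profile, so almost any structurally meaningful feature could beat that baseline.

The target itself therefore needs examining. Sliding-window superposition is meant to remove overall displacement, but it also changes what counts as flexible. A short stretch of helix, held by local hydrogen bonds and many short-range restraints, superimposes almost perfectly even if the whole helix moves. Turns, loops and often strands fit less tightly. The resulting profile is likely to be substantially a map of secondary structure, smoothed across neighbouring residues. NMR ensemble spread also reflects how few restraints were available, which tends to penalize glycines and exposed residues whether or not they move more.

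Protein language models readily encode secondary structure, burial and residue identity. Controlling for disorder and terminal distance removes none of these adequately within a folded domain. A score that merely separated helices from exposed loops could plausibly produce both reported correlations while being unable to rank one loop residue against another. That ranking is what choosing sites to rigidify requires.

The most probable reading, held with moderate confidence, is that the model recognizes coarse structural context, with graded flexibility still unproven. Before release for design, test whether it adds predictive value over a baseline of secondary structure, burial and amino acid type, looking within helices, strands and loops separately. Then check any surviving signal against backbone relaxation order parameters, which depend on neither superposition nor restraint density. Until it passes, describe it only as a correlate of local NMR ensemble variability.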